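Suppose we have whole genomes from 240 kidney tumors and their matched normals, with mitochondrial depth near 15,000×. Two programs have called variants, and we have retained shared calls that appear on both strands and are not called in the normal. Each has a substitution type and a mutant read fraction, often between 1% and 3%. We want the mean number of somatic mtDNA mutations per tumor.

The usual approach accepts everything above 1%, reasoning that 150 supporting reads cannot be chance. That rules out only random error. A systematic error can affect both strands, mislead both callers, and land just above the cutoff in the tumor and just below it in the normal.

Each heteroplasmy bin therefore mixes artifacts, with share a, and real mutations, with share 1 − a. Let T>G make up a fraction q of artifacts and r of real mutations. Its observed fraction is

p = aq + (1 − a)r.

Rearranging gives a = (p − r)/(q − r). Since q cannot exceed 1, an excess of T>G implies

a ≥ (p − r)/(1 − r).

Estimate r from calls above 5%, then measure p at 1–2%, 2–3% and 3–5%. The bound is rough and assumes that real mutations share one spectrum at every level.

Compute the mean above 5%, extending downward only through bins whose full spectrum and strand bias match the higher calls. Evidence for the T>G marker is narrow, so inspect other substitutions too.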